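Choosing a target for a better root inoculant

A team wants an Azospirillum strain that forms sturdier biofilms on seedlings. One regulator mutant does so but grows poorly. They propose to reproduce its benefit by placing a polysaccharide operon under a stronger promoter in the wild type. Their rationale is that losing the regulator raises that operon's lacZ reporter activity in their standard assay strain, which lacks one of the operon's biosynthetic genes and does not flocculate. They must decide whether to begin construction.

The proposal assumes that the operon is also induced in cells that make the polysaccharide. A biosynthetic deletion can create a regulatory response that is nearly absent from such cells, sending construction toward the wrong target. This behavior is thinly documented, so test for it first.

Assay the reporter in wild type, both single mutants and the double mutant, with replicates grown together under biofilm conditions. Homogenize entire cultures and verify that aliquots match. If flocs persist, lyse thoroughly and normalize every strain to protein instead of OD600. Obtain fold and absolute changes for each background, and test the interaction in a two-way ANOVA of log activity.

Let the polysaccharide-producing pair govern the decision. Substantial induction there makes promoter replacement worth trying. Induction only in the assay strain should be checked in rebuilt strains, but even when reproducible it does not justify the project. In that case, screen other matrix components with deletions and reporters before choosing a target. The operon may be necessary for the sturdy biofilm without its transcription explaining the improvement.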